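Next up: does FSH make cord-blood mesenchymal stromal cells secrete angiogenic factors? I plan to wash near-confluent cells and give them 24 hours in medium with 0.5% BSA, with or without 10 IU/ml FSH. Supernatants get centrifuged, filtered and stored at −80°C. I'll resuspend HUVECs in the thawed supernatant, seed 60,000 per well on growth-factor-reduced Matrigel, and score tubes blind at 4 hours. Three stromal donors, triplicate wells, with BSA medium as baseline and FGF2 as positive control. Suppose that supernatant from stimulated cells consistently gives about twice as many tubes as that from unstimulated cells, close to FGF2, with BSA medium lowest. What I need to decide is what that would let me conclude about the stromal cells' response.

Let's follow what reaches the HUVECs. One supernatant contains stromal products, while the other contains stromal products plus FSH. Spinning, filtering and freezing won't remove the hormone, and much of it should survive 24 hours in culture. Neither BSA medium nor FGF2 separates these two influences.

Could that carryover double tube counts? We started at 10 IU/ml, roughly a thousand times ordinary circulating levels, and we use the supernatant undiluted. Even a 90% loss leaves a large dose. Functional FSH receptors on HUVECs are disputed, so a direct effect isn't certain, but it is credible, and stromal responsiveness is itself unproven. Agreement across three donors doesn't help, because each supernatant carries the same added hormone.

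We could conclude that medium from FSH-treated cultures promotes more tube formation, but we could not yet say the stromal cells changed their secretion. That needs a test. We should add FSH to unstimulated supernatant after collection, and also run FSH medium incubated and processed without cells. If the spiked supernatant matches the stimulated one, carryover suffices to explain the result. If the stimulated one remains clearly higher, we have evidence for a stromal response.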